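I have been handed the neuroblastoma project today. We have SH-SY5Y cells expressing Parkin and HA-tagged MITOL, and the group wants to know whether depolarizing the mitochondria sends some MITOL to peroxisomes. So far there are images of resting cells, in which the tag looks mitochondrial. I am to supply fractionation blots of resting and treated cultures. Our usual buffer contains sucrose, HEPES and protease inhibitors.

My first instinct is that a protein with four membrane spans will pellet almost completely. I can't rely on that. Tagged MITOL can come off during the preparation and give a substantial cytosolic band even from resting cells. Since p97 pulls it out of damaged mitochondria, it might also do so in my tube, and nothing in our buffer targets p97.

I will therefore add the p97 inhibitor NMS-873 to the lysis buffer, beginning at 10 µM. It must stay out of the culture medium, where it would block the very relocation I am looking for. I'll split each harvest and give half vehicle buffer, because the mechanism is unproven and so is the drug's benefit beyond that of stepwise spins.

Working fast on ice, I'll homogenize without detergent and remove the nuclei. A 3,000 × g spin gives me the mitochondria-rich P1. Taking its supernatant to 100,000 × g gives the peroxisome-rich P2 and the final supernatant, S.

I'll load input, P1, P2 and S by equal cell equivalents and probe for MITOL, TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. Some PMP70 in P1 is expected, but P2 should have almost no TOM20. Tidy markers won't prove that MITOL stayed put, as it can leave without them.

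Once P1 + P2 + S matches the input, I need two separate numbers. S/(P1 + P2 + S) is the released share. If the inhibitor lowers it, release after lysis is likely. If not, I'll titrate the drug and let aliquots stand for different times to see whether S grows.

P2/(P1 + P2) addresses the group's question, and relocation should raise it. It leaves out soluble protein and describes only enriched fractions, so I'll also want images of intact treated cells with a peroxisomal marker, preferably with MITOL tagged at its own locus.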